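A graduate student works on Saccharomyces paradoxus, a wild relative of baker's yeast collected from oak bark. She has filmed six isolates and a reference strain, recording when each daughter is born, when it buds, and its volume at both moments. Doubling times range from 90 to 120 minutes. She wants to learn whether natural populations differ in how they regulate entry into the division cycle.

**1. Would differences in volume added during G1 answer her question?**

They would not, because ln(V_bud/V_birth) is specific growth rate times G1 duration. In S. cerevisiae doubling in 86–124 minutes, daughters of a given birth size keep nearly the same duration. If her species behaves similarly, her slowest isolate could gain a quarter less log volume than her fastest with identical regulation.

**2. What must she establish first?**

That constancy cannot be assumed in another species. She should film her reference on carbon sources spanning the isolates' growth rates and plot G1 duration against birth volume. If the curves separate, timing differences could also reflect growth alone.

**3. If the curves coincide, how should she compare isolates?**

She should score minutes, using at least 100 daughters each, born early enough for long G1 phases to finish on film. She divides the overlap of the isolate's and reference's central 80% of birth volumes into ten equal-width bins, then averages the isolate-minus-reference differences in median duration. Scores beyond the scatter among reference replicates suggest altered regulation, with negative values meaning earlier exit.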